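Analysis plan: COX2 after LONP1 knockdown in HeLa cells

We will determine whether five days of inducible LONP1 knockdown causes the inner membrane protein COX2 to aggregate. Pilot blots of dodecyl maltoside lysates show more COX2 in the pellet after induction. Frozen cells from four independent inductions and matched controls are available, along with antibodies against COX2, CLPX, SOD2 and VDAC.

The customary analysis counts everything that pellets after mild extraction as aggregate. This can mislead because a membrane protein may pellet in depleted cells yet disperse readily on sonication, while aggregated matrix proteins stay insoluble. Our conclusion will therefore rest on paired sonicated and unsonicated extracts.

1. We will extract cells at 2 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice.
2. After reserving input, we will halve each lysate. One half will receive eight 5-second sonication pulses on ice, without heating or foaming. This must happen in the detergent before centrifugation, since sonicating a pellet in denaturant cannot show what would have stayed in the supernatant.
3. Both halves will be spun at 20,000 × g for 15 minutes at 4°C, and the supernatants kept.
4. Pellets will be washed twice with PBS, then mixed vigorously for an hour in their original lysate volume of buffered 8 M urea with 1% SDS.
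5. We will blot equal volumes, calculate pellet/(pellet + supernatant), and confirm that the fractions sum to the input. Total COX2 will be reported separately because it may fall.

The power is acceptable if CLPX remains in the knockdown pellet while SOD2 and VDAC are extracted. If in doubt, we will add pulses until the insoluble share of COX2 plateaus with those controls intact.

An excess over control cells that persists after sonication will support aggregation. If COX2 is released while CLPX stays, we will report detergent-insoluble but sonication-sensitive material. Release would not establish native folding, and we will present the unsonicated values too because weak assemblies may be disrupted. Few proteins have been characterized this way, so we will measure both halves for every induction and assume no correction factor.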